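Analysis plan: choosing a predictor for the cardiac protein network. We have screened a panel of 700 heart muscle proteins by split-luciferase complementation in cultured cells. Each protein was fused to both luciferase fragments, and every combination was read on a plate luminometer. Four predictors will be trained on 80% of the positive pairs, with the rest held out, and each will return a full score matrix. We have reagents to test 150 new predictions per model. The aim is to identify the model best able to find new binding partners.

Before ranking anything, we will remove the diagonal (each protein paired with itself) and the training pairs from every model's candidates, and drop self-interactions from the held-out positives. We will then take a new top 150 and compute its precision, along with the area under the precision-recall curve over all remaining candidates. Per-protein rankings will exclude each protein from its own row.

This matters because self-pairs can be positive tens of times more often than other pairs. A model that favors them can lead a whole-matrix ranking while finding almost no partners. Fresh luciferase tests would uphold that lead, since real homodimers confirm.

The remaining steps are as follows.

1. With N proteins, S self-interactions and E interactions between different proteins, we will compute S/N and E/[N(N−1)/2]. Their ratio estimates the advantage of guessing the diagonal in our assay.

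2. We will count self-pairs in each unmasked top list, its held-out hits and any existing confirmations. Counting distinct proteins is no substitute, because 150 self-pairs cover 150 proteins.

3. We will evaluate self-interaction prediction separately, against random self-pairs and self-pairs ranked by training degree, since self-interacting proteins tend to have more partners.

4. We will compare the masked lists with a baseline that multiplies the two proteins' training degrees, stratify by degree, and look for clustering in a few dense families.

5. We will draw new tests from the masked lists and run positive and random reference pairs alongside them. For each pair type, we will report counts and positives/(positives + negatives) with confidence intervals, listing failed tests and constructs that signal without a partner separately.

We will claim better partner finding only for an advantage that survives masking. A lead that disappears will be credited to self-interaction prediction. Masking may change little if every list has few self-pairs, so we will measure its effect for each model.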